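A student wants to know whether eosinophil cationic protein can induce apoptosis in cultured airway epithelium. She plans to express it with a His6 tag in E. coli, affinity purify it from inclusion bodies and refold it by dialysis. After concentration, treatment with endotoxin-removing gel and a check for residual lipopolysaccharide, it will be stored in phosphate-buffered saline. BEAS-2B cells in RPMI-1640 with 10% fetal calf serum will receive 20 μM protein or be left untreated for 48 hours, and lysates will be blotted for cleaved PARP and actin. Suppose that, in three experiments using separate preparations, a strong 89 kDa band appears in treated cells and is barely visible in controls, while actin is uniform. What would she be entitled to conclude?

The protein comes from E. coli and is strongly cationic, so it can carry bound lipopolysaccharide through purification. Untreated cells would not control for that contaminant. For it to explain the blot, however, enough would have to survive in all three preparations to drive substantial apoptosis by itself. She removes endotoxin and checks what remains, so only traces should reach the cells. Airway epithelial cells such as BEAS-2B respond to modest amounts mainly by releasing cytokines, and traces are very unlikely to cause strong PARP cleavage. Dialysis also removes the denaturant and imidazole, leaving the protein in saline, which is harmless as a small addition to the medium.

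The readout suits her question. Caspases 3 and 7 cut the 116 kDa PARP protein to give an 89 kDa fragment, a characteristic marker of apoptosis. Uniform actin shows that the difference is not due to loading, and the faint control band shows that 48 hours of culture alone causes little cleavage. Obtaining the same result with separate preparations makes a single bad batch an implausible explanation.

She is entitled to conclude that recombinant eosinophil cationic protein, at 20 μM for 48 hours, induces apoptosis in BEAS-2B cells, as judged by caspase-type cleavage of PARP. The answer to her question is yes: the protein can induce apoptosis in this model of airway epithelium.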